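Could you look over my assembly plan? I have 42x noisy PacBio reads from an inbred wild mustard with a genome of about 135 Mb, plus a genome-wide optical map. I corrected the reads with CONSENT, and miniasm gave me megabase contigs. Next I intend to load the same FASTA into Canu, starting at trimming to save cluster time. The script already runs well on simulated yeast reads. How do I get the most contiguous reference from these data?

Give Canu the raw reads and let it do its own correction. At your genome size, substituting CONSENT can cut NGA50 roughly 13- to 30-fold and lose a third of the assembly, even though miniasm handles those reads well. Your yeast test cannot rule this out, because small genomes can hide the damage and simulations can reverse assembler rankings. Evidence from real reads is thin, so compare complete pipelines on yours.

1. Run Canu's correction, trimming and assembly stages with genomeSize=135m.
2. Run miniasm on raw reads too, then polish, since its contigs retain read errors. Correcting first can fragment miniasm assemblies, so your existing draft needs this comparison.
3. Compare all three assemblies for contiguity and base accuracy. Use NGA50 and misassembly counts if you have a suitable reference, or NG50 and map agreement otherwise. Full Canu may not win.
4. Divide both total length and length in contigs over 50 kb by 135 Mb. Both ratios should be near one. If you have already launched the shortcut and it falls far short, rerun from raw reads before tuning anything.

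If the corrected-read miniasm draft remains competitive, improve it with your map.

1. Digest its contigs computationally and align them to the map, keeping even low-scoring placements. Single reads have too few cut sites to place reliably.
2. Number the map fragments in order, keeping chromosomes separate.
3. Label each read with the fragments spanned by its best contig alignment. Leave it unlabeled if that contig is unplaced.
4. Renumber within chromosomes to close gaps left by unused labels.
5. Reassemble with Kermit, which removes overlaps between reads lacking shared or adjacent labels. Disable label propagation, which can lose sequence.

Expect a modest gain, perhaps a tenth in NGA50. That expectation assumes an error-free map, so confirm it against your unguided draft.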